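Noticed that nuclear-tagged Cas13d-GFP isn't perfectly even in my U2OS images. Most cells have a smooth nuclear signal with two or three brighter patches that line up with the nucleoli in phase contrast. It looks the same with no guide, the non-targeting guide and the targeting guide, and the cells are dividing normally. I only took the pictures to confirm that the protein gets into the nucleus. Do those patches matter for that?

No, they don't matter for that. Nucleoli are inside the nucleus, so a smooth nuclear signal with brighter nucleoli shows that your protein is getting in.

Nucleolar enrichment is common for proteins with a basic nuclear localization signal, particularly RNA-binding ones, because positively charged regions tend to associate with the RNA-rich nucleolus. Seeing the same pattern with no guide and with both guides tells you it's a property of the fusion protein and doesn't depend on targeting. With the cells dividing normally too, there's no reason to change the construct or add controls.

Save a representative GFP image with its matching phase image, describe the localization as "nuclear, with nucleolar enrichment," and go ahead with your knockdown.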